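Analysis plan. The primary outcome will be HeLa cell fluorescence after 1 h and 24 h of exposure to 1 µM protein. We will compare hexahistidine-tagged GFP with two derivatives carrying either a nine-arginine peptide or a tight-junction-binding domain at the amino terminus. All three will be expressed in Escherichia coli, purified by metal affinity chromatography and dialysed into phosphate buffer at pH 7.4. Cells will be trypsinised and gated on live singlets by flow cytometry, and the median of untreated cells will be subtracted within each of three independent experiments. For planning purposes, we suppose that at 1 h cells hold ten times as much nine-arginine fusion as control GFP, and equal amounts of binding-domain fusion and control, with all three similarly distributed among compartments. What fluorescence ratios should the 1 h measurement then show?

The background-subtracted ratios at 1 h should be about 10 for the nine-arginine fusion relative to control GFP and about 1 for the binding-domain fusion relative to control.

Within the cytometer's linear range, signal above autofluorescence is proportional to the amount of GFP in a cell multiplied by its average brightness. The main influence on brightness after uptake is acidity, since GFP is quenched in late endosomes and lysosomes. This would distort the ratios if one protein reached the neutral cytosol while another remained in acidic vesicles. Under our supposition, however, all three are similarly distributed, so each loses about the same fraction of its signal and the loss cancels in the ratio.

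The proteins also share the same fluorophore, which generally tolerates amino-terminal additions and has time to mature during expression, purification and dialysis. We therefore expect similar starting brightness, and a reading of the equimolar stocks will supply a correction if the preparations differ. Trypsinisation removes much of the surface-bound material, particularly the readily cleaved arginine fusion, and the live gate excludes damaged cells that admit protein freely.

Ratios will be calculated within each experiment after subtracting the untreated median, then summarised as a geometric mean with all three values shown. For illustration, medians of 100 for untreated cells, 150 for control GFP, 600 for the nine-arginine fusion and 150 for the binding-domain fusion give corrected signals of 50, 500 and 50. Because control uptake will be low, the denominator will contribute much of the scatter, so the corrected signals will be reported too.

A result near 10:1:1 for the nine-arginine fusion, binding-domain fusion and control will be read as roughly tenfold greater cellular accumulation with nine arginines and no detectable gain from the binding domain at 1 h.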